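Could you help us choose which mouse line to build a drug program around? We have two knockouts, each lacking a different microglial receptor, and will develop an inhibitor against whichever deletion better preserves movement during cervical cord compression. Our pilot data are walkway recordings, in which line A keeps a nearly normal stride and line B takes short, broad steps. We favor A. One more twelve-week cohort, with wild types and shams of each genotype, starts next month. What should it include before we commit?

A mouse's stride reflects both what it can do and what hurts. Line B could have better motor capacity but guard painful paws, in which case footprints would steer you to the wrong receptor. Base the choice on swimming and rotarod, with pain measured alongside.

1. Record gait and sensitivity in all groups at baseline and every two weeks. After an hour's acclimatization, apply a 0.4 g von Frey filament ten times per paw and count withdrawals. Omit mice with more than two baseline withdrawals from pain analyses. Average three tail flick latencies too, since thermal changes can come weeks earlier.

2. At week twelve, film swimming at 25–30°C, which takes weight off the paws. Divide distance by time for continuous swims without wall contact.

3. Introduce the rotarod only at the endpoint, as a precaution against exercise altering progression. Train at low speed for 30 minutes daily for five days. Average three trials accelerating from 3.5 to 35 rpm, capped at 500 seconds. If every sham reaches the cap, use sham swim speeds to look for inherent genotype differences.

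4. Confirm that withdrawal differences are sensory, since weak mice may withdraw less. If feasible, stimulate the sural nerve under anesthesia at increasing currents and record lumbar dorsal horn field potentials. Compare both thresholds and amplitudes, as only amplitude may differ.

5. Rank the lines by swimming and rotarod relative to their own shams, reporting gait and pain separately. If B performs better and is more sensitive, guarding is likely, particularly if its gait changed before weakness was expected. Its receptor would then offer motor protection with a pain liability. If B performs worse on both tasks, your preference for A is supported.

Evidence for the guarding explanation is limited, indirect and confined to female mice. Check it by repeating the walkway recordings under a non-sedating analgesic.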